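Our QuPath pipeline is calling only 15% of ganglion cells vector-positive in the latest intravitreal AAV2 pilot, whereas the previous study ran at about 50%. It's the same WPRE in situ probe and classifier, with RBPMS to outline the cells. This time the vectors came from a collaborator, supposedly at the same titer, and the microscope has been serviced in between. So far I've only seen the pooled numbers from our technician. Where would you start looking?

I'd start by splitting the 15% by vector and by eye, and getting the collaborator's plasmid maps. If one construct lacks WPRE or carries a shortened version such as WPRE3, your probe could miss it and drag down the pool despite good transduction. Check that no control eyes were pooled in, too.

Then open a few raw images from each study with the detections overlaid and identical display settings. These are the causes I'd consider, in order:

- The vectors differ. If low counts follow one vector, compare its WPRE, promoter and capsid with the old one, since engineered AAV2 variants can considerably outperform wild type. A WPRE mismatch calls for a transgene probe. If it's an empty vector with no open reading frame, its RNA may stay nuclear or decay faster, leaving faint puncta that a classifier tuned to filled cells misses. That's uncertain in retina, so compare with an uninjected eye before lowering the threshold. If the designs match, titer old and new stocks side by side, as labs can disagree severalfold.
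- The imaging changed. If visibly positive cells are being called negative, reimage an old slide and compare it with its original file, allowing for fading. Check illumination, exposure, bit depth, pixel size and channel order. Restore the settings or retrain the classifier against hand counts and negative controls.
- Some injections failed. A mix of good and nearly blank eyes within one vector suggests reflux or misplacement, so check the injection notes. Also confirm that the same retinal regions were sampled, because intravitreal transduction is patchy.
- The staining or segmentation slipped. A weak positive control probe points to fixation, protease treatment or aging reagents. An unusually high RBPMS cell count suggests that false detections are inflating the denominator.

The quickest discriminator is a blinded hand count of about 200 ganglion cells across several eyes. If you get near 50%, the problem is in the analysis and the pilot is probably recoverable from the existing images.

If you also get 15% and the maps match, stain spare old and new sections together and image them in one session. Should only the new tissue remain low, include your previous vector as a reference arm in the next pilot before raising the dose.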